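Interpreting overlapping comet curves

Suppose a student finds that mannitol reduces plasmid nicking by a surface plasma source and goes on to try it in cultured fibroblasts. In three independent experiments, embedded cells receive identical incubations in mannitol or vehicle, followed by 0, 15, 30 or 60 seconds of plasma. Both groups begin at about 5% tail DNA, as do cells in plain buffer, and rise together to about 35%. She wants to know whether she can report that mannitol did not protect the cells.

She can. An apparent lack of protection becomes misleading when the scavenger itself injures cellular DNA, because the added damage conceals whatever was prevented. Carboxy-PTIO illustrates the danger, since it can protect plasmid while giving lymphocytes comet scores near 60% with or without plasma. That behaviour is not seen in every cell type or assay, and the evidence is limited, so always look at the scavenger's unexposed value in your own cells.

In this example, the zero-second samples supply that value. They underwent the full mannitol incubation and scored as low as buffer. The reagent is therefore adding no detectable damage, and both curves remain well below the assay's ceiling.

The standard calculation applies. Protection is one minus the ratio of the rise with scavenger to the rise with vehicle, here 1 − (35 − 5)/(35 − 5), or zero. The student should report no detectable protection under these conditions, together with the variation between experiments. She can then reasonably ask whether uptake was poor, the scavenger was depleted, or its target was uninvolved.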